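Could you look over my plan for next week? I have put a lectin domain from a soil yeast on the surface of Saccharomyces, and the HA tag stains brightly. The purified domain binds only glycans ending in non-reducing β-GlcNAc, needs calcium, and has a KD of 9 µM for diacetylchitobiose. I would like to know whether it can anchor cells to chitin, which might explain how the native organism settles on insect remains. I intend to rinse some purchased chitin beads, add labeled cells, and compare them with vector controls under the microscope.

Bare beads in that experiment could lead you to dismiss a domain that can anchor cells. Your lectin needs chain ends, and purchased beads may expose too few for a cell to form several bonds at once. Bright display cannot compensate for that.

Keep some rinsed beads untreated, and partially digest the others with Trichoderma viride chitinase to generate new ends. There is no validated dose, so explore 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing beads after 15, 60 and 240 minutes. Wash them well, because the soluble products compete.

Then run both strains against treated and untreated beads with 10 mM CaCl₂. After two brief, identical washes, score attached/(attached + free) in about ten fields each. Use the lightest treatment that separates the strains while preserving the beads, and check that free GlcNAc blocks attachment.

Adhesion only after digestion would suggest that accessible ends were limiting. That explanation is inferred from one lectin and one bead source, and your result would not establish what happens on insect remains.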